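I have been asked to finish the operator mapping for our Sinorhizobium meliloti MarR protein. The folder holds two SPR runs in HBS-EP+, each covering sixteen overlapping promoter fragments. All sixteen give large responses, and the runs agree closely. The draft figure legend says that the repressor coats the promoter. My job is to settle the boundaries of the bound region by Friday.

I can't keep that legend yet. Both runs used a buffer without reductant, so they could share an artifact. I need to look for cysteines, since just one per subunit could tie dimers together through disulfides. SPR reports mass, and such assemblies could make every fragment look positive while burying the real site.

If I find one, I'll pre-reduce an aliquot and rerun all sixteen with fresh 1 mM DTT in both the sample diluent and the running buffer. Protein concentration and salt will stay as they were, and I'll add no competitor, so that any change has one explanation. Should only a few fragments remain positive, oxidation was probably the trouble, and I can trim and align those to get my boundaries.

This explanation rests on little evidence, so I also want a nonreducing gel of untreated, reduced and peroxide-treated protein. I'm looking for upper bands that reductant removes. If reduction makes no difference, I'll turn to charge effects, aggregation and sticking to the chip. For now, the data establish neither coating nor an absence of sequence preference.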